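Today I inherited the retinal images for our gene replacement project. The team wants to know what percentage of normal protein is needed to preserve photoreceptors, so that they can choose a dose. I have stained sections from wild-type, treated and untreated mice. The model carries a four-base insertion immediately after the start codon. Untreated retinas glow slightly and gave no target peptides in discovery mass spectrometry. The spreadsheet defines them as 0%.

I should anchor zero to a transcript-free null before giving anyone a threshold. An insertion this early may leave as much as a tenth or so of normal protein, probably made from a later ATG. If so, a retina listed at 10% would really hold about 19%, nearly double the figure I would be reporting.

The empty peptide list doesn't reassure me, because antibodies can detect amounts that discovery runs miss. Nor would a long series of out-of-frame ATGs, since expression can persist beyond them. The one-tenth figure rests on just one protein, though, so I need our own measurement.

I'll begin with qRT-PCR on untreated retina. If the message is at or above its normal level, translation remains plausible. Then I'll map the product of the next in-frame ATG to see whether it keeps our epitope and the functional domains. At 0.11 kDa per skipped codon, it might pass for full length on a blot. I'll also check whether other antibodies place the glow in the right photoreceptor compartment.

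The real effort must go into an independent gene deletion, with the locus checked for rearrangements and the mRNA confirmed absent. I'll stain it alongside wild-type and untreated sections, overexposing the normally brightest layer. If our model glows where the deletion is dark, I have evidence of residual protein.

From unsaturated means, the baseline will be (untreated − null)/(wild type − null). Treated sections stained in the same run can go on that scale too. Should untreated and null agree across animals, the spreadsheet's zero can stay.

Until then, I'll subtract only the no-primary reading and mark the threshold as provisional. I'll tell the team that the model has strongly reduced expression, and that treatment may be adding to protein already there.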